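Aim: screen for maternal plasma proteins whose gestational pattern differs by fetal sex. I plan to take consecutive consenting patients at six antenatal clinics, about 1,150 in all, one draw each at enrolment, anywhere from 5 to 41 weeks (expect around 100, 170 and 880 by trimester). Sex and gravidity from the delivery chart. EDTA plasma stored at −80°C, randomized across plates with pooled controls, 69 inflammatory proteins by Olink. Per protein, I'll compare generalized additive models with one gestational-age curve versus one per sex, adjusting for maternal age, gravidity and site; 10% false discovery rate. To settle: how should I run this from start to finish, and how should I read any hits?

With one draw each, the curves compare different women, and late enrollers may differ from early ones. That could bend the overall curve, but enrolment timing should be largely unrelated to fetal sex, so both curves share the distortion and the comparison stands.

I'll date pregnancies consistently, standardize time to freezing, and record losses and missing charts. Before unblinding sex, I'll restrict to singletons, fix assay failure and detection limit rules, and check plate drift using the pooled controls. I'll model log2 NPX with modest smoothness, keeping a sex main effect in both models so that the test concerns shape, and apply Benjamini–Hochberg across all proteins tested.

For each hit, I'll plot the male-minus-female difference with its confidence band and check that no single site or outlier drives it. First-trimester estimates rest on roughly 50 women per sex, so they will be loose, and null results there say little. Hits are candidate sex differences in population-average gestational patterns, with up to about a tenth expected to be false, to take into an independent cohort.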